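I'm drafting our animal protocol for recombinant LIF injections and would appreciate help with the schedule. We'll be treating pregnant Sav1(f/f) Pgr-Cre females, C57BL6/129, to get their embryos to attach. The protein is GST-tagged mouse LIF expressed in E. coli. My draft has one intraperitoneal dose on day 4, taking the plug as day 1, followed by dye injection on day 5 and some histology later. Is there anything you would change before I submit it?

Day 4 dosing is the standard schedule, but it doesn't rescue this line. The uterus responds weakly to progesterone and only approaches receptivity about a day later. Adding estradiol, or extra progesterone on days 1–4, won't give you on-time implantation either. Write the protocol this way:

1. At 09:00 on day 5, inject 50 µg of your LIF intraperitoneally.
2. Give a parallel group of mutants vehicle, because some implant without help.
3. On day 6, inject 100 µL of 1% Chicago Blue in saline intravenously and count attachment sites.
4. For histology, pair day 7 mutants with day 6 controls so that time since attachment matches.

Expect impaired decidualization even when the counts look normal. Bmp2 and Wnt4 are reduced, and vessels enter the primary decidual zone, which normally has none. If a later project needs decidual markers at control levels, induced diapause is a workable route. For your aim of attachment, move the LIF to day 5 and the dye to day 6, and submit that version.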